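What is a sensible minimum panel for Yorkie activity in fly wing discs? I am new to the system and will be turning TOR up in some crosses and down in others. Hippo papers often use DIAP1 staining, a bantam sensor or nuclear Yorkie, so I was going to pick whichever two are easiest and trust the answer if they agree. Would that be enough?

No, because two of those can agree and both mislead you. DIAP1 and bantam are standard for direct Hippo manipulation, but abnormally high TOR lowers both while Yorkie transcriptional reporters stay detectably unchanged. The likely explanation is that TOR reaches them without going through Yorkie. With TOR turned down in the pouch, localization is the trap, as Yorkie gets more nuclear and less phosphorylated while its targets drop. DIAP1 does still follow output in that direction.

Your minimum is a couple of transcriptional reporters, for example fj-lacZ and 2B2C-lacZ, plus a Yorkie RNAi cross. Avoid making ex-lacZ your only one, as it can overlook Gal4-driven TOR inhibition at 25°C and yet pick up the stronger inhibition at 29°C. Stick to one driver and temperature, and image DIAP1 or bantam in the same discs as a reporter.

Throw out reporters that the RNAi fails to lower. Among the rest, a fall with your TOR manipulation indicates less Yorkie output, and no fall leaves you no grounds to implicate Yorkie. Base your conclusion on those reporters.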